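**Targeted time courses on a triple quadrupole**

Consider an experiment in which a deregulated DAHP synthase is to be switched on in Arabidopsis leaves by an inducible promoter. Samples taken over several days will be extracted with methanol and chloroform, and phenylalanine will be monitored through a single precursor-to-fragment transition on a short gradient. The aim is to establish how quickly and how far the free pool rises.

A selective transition cannot tell when a molecule was made. Deregulation causes arogenate to accumulate, and unbuffered handling converts around half into real phenylalanine. Since the precursor-to-product ratio may shift with time, normalizing to time zero does not remove the error.

Conversion is limited to 1–5% by cold, alkaline processing. Powder (30–40 mg) is extracted on ice for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline and cleared at 4 °C. A 175 µL aliquot is vortexed with 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10, and centrifuged cold. Then 250 µL of upper phase is freeze-dried and taken up in 100 µL of 80% methanol with 1 mM NaOH.

On an Orbitrap, arogenate also yields ions after the column that fragment like phenylalanine. This behaviour is not established on other instruments, so inject both standards separately while monitoring the transition. Replace the short gradient if it fails to resolve them, and construct the time course from alkaline extracts, using only the peak at phenylalanine's retention time.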